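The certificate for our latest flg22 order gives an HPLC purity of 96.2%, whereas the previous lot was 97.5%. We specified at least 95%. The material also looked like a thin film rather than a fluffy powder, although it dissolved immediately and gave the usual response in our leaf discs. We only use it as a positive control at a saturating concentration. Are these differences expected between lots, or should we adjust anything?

Yes, both differences are normal between lots, and you don't need to adjust anything. The new lot meets your specification, and a 1.3 percentage point difference in purity won't matter at a saturating concentration. Small amounts of peptide often dry as a film, depending on the solvent and freeze-drying conditions. It dissolved readily and gave your usual response, which is the check that counts, so carry on at the same concentration.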